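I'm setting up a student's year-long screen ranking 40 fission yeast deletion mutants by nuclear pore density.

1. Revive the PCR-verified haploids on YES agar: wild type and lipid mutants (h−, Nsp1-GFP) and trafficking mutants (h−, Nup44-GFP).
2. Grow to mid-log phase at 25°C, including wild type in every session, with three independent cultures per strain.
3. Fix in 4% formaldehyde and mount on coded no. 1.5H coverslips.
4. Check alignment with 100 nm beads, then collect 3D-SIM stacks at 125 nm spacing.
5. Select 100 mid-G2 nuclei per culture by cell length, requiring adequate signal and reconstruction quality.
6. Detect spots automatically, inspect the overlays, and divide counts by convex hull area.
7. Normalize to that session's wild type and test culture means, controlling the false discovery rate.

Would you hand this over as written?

The ranking depends on spot density differing between strains only because of the deletions, so each preparation step deserves a look. Formaldehyde can dim GFP and shrink nuclei, but the wild type receives the same fixation in every session, which should cancel most of that effect. Growth on YES can add background fluorescence, although this too is shared. Structured illumination will merge closely spaced pores and so compress the upper end of the ranking, but conspicuous clustering should show in the overlays.

Lipid mutants may have misshapen nuclei, for which a convex hull misstates the envelope area, and some deletions may shift the relationship between cell length and cycle stage. These concerns affect the interpretation of particular hits. They do not undermine the screen, since fission yeast spends most of its cycle in G2 and gross distortions will be visible.

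The GFP fusions are harder to dismiss. Nsp1 and Nup44 are working components of the pore's central channel, and attaching GFP to either can alter its incorporation or the assembly of the pore itself. The two fusions may also differ in brightness, changing how many spots are detected and which nuclei pass the quality filter. Belonging to the same subcomplex does not make them interchangeable. As listed, the wild type carries Nsp1-GFP, while every trafficking mutant carries Nup44-GFP. Their ratios therefore combine the deletion's effect with the marker's effect. If Nup44-GFP alone lowered counts, the whole trafficking group would appear depleted of pores, reproducibly, and neither session normalization nor false discovery control would expose the error.

The plan should be handed over with one change: include an otherwise matched h− Nup44-GFP wild type in every session, and normalize each mutant to the wild type bearing its own tag. The size of the marker effect is unknown, but it is quite certain that the present design cannot separate it from the deletions, leaving a real risk of a misleading ranking after a year's work.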